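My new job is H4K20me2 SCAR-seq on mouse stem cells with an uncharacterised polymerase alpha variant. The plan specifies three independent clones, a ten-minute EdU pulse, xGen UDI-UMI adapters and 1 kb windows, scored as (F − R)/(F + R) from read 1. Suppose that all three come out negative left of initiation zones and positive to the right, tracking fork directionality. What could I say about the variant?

Most people would ask about a clonal oddity, but agreement among three independent clones would answer that.

What bothers me is that every sample depends on one assumption about which strand a read represents. An error shared by all samples reproduces perfectly. Comparing with fork directionality won't expose it either, since an unknown mutant could plausibly run with that curve or against it.

Going by ordinary Y-adapter geometry, I'd call this pattern leading bias and start looking for a defect in transfer to the lagging strand. Yet these particular adapters are reported to give the complement of the nascent strand, which puts nascent forward fragments in R. The pattern would then mean lagging bias, and I'd be investigating the wrong side of the fork.

So my provisional reading would be lagging. I'll calculate (R − F)/(R + F), after reading the scripts to make sure that the sign changes only once. Since the inversion rests on a methods note and is unexplained, I'll also prepare MCM2-2A H4K20me2 libraries with the same adapters and pipeline. Their known leading bias should appear as negative on the left and positive on the right. If it does, and the corrected variant runs the opposite way, I can say that it favours the lagging strand.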